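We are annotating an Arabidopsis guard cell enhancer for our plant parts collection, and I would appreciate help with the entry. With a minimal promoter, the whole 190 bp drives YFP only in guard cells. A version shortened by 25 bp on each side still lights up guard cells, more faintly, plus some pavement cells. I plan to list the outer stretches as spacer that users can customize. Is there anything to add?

That entry could wrongly promise that the ends are editable. A core that functions after trimming may shut off completely between rewritten ends, and the pavement cell signal suggests that trimming has already changed its regulation.

Compare deleting each end, and both, with replacing them while maintaining 190 bp. Examine several independent, marker-positive lines beside the intact enhancer, scoring guard and pavement cells separately. Check any silence with a second replacement sequence. How commonly this happens in plants is unclear, so list only those replacements that you find preserve brightness and specificity.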